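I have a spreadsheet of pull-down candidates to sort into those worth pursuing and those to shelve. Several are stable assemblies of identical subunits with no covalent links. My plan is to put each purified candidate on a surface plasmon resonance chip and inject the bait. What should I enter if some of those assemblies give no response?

I can't shelve them on that alone. A commercial glutathione S-transferase on a chip goes from no binding to binding truncated prostacyclin synthase when a brief pH pulse halves the immobilized signal. That is evidence from one pair, but anything similar here would cost me real hits.

I'll try light amine coupling, put an unrelated dimer alongside, and keep acid out of the initial run. For negatives, I'll pulse both surfaces and restore buffer. My trial conditions, which still need testing, will be 10 mM glycine for 30–60 seconds, working from pH 3 toward 2 as needed.

The remaining signal is my checkpoint: half for dimers, a quarter for tetramers. If it is off, I'll adjust and repeat. Then I'll inject bait at 0.1–1 µM or higher, with matched injections of an unrelated protein.

Comparable control binding means I'll enter "nonspecific." Continued silence means "lower priority." Selective, concentration-dependent binding earns "provisional," and I'll upgrade that entry when a folded monomer obtained without pulsing binds specifically.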